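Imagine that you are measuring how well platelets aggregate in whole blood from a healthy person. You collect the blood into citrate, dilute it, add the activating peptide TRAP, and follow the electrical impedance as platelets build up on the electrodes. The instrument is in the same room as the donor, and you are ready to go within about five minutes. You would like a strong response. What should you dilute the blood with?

Most people reach for saline with calcium, because citrate has tied up the calcium that platelets need. The flaw is that the benefit depends on how long the blood has been out of the arm. Give it half an hour and calcium does help. Test at five minutes and you lose around three tenths of that response, whereas ordinary saline is already giving you everything it will give. So the order appears to flip.

Settle your timing first, then pick your bottle. For TRAP at five minutes, take 154 millimolar sodium chloride with no calcium. For testing between 30 and 120 minutes, which is the better routine, include 3 millimolar calcium chloride. In both cases, mix 300 microlitres each of blood and warm diluent, and incubate for three minutes at 37 degrees before stimulating.

We don't know why this happens or exactly when the order changes, and the evidence is slim. So try both diluents on split samples from several donors, at your own delay and at 30 minutes, and put a confidence interval on each mean paired difference.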